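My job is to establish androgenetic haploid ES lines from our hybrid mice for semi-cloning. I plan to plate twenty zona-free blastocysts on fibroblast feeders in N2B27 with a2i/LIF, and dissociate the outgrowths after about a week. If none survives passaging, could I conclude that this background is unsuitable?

I would be asking a maintenance medium to start a culture. Cells leaving an embryo can have needs that an established line no longer has, so failure at that transition may say little about the embryos. Androgenetic haploid outgrowths begun without serum fail to passage, and I could end up rejecting a perfectly usable cross.

Permanent serum would be no answer either. Even with a2i, lines kept in it gradually lose paternal methylation at the H19 and IG differentially methylated regions, with serum itself the likely cause.

I will therefore plate on feeders in DMEM with 15% fetal bovine serum, and change permanently to serum-free N2B27 after one or two passages. Both media will contain 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. I will judge the background only after trying that schedule and bisulfite sequencing both regions in any resulting lines.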